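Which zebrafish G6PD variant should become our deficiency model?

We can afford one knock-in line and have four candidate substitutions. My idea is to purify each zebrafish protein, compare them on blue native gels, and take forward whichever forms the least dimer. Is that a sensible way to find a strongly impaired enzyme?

You might discard your best candidate. With purified human G6PD on partially native PAGE, wild type is chiefly monomeric, while some severe, poorly active variants linger as slow dimer. Findings vary between labs, and your species and gel both differ, so test zebrafish wild type against a known severely impaired variant first. Measure their activities and quantify every band individually across three runs. If the impaired control consistently trades monomer for slow dimer, count that as a warning sign. Otherwise, use size exclusion for assembly. Either way, assay all four candidates and pick your line by activity and heat stability.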